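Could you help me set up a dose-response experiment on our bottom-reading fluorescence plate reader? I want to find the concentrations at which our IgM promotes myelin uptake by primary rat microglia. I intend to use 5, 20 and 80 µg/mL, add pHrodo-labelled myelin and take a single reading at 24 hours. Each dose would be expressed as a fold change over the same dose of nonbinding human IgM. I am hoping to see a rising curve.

Reserve wells on every plate for cells and myelin with vehicle only, and make them the baseline for the entire curve.

Your proposed denominator may itself respond to treatment. ChromPure Human IgM can reduce the day-long pHrodo signal from rat myelin in primary rat microglia and BV-2 cells in low serum. That is a reason to check your own control in this endpoint format. Should it dim the wells more as its dose rises, you could get a handsome rising curve from an inactive antibody.

Here is how I would run it.

1. Lay out vehicle, the three test doses and the three matching control doses in replicate on each plate. Keep cell number and myelin constant, and make up every well to the same amount of antibody buffer.
2. Keep complement present by using, for example, 0.5% serum without heat inactivation.
3. Read at 24 hours with one gain setting. Subtract the reading from cell-free wells containing medium and labelled myelin, then average the replicates.
4. At each dose, calculate test/vehicle, control/vehicle and test/control. The last is simply the first divided by the second, so any fall in the control inflates it.
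5. Repeat with at least three independent cell preparations. Build a confidence interval from the logarithms of each ratio across preparations, and exponentiate the limits.
6. Plot all three ratios against concentration, with test/vehicle as the main figure.

If the control departs from vehicle, try exchanging it into preservative-free buffer, and after that try another nonbinding IgM. Neither is guaranteed to cure suppression, so the vehicle wells stay in the design.

Count a concentration as promoting uptake only where its test/vehicle interval is entirely above 1, and describe that effect as specific where the test/control interval is also above 1.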